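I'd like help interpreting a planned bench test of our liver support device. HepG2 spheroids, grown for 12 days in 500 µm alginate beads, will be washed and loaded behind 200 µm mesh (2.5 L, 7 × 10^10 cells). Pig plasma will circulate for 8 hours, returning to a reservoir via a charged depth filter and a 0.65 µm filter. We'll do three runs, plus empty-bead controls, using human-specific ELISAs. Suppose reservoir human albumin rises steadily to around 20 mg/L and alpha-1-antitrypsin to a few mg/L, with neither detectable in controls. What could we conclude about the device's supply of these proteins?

Let's walk round the circuit and ask what each part does to these proteins. Both are far too small to be sieved by the mesh or the 0.65 µm filter, but the charged depth filter and tubing could adsorb them. However, pig plasma brings tens of grams of albumin per litre to compete for those surfaces, so selective loss of the human version should be slight. We also sample after the filters, so any loss is already counted.

Next, could the wash leave old protein in the alginate, or could plasma damage the cells and spill their contents? Diffusion out of beads this small should take tens of minutes to an hour or two, giving an early rise that flattens. Cells export these proteins promptly and store little, so leakage would need extensive death to mimic eight hours of output. If we assume roughly 3 to 5 L of fluid, we have 60 to 100 mg of albumin, or about 3 to 4 µg per million cells per day. That is a believable HepG2 secretion rate, and the steady rise fits it. The blank controls exclude a signal from pig plasma or alginate.

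We can therefore conclude that the cells keep secreting both proteins in plasma and that the device delivers them past its filters for eight hours. The amounts are far below replacement, though: 20 mg/L is about 0.05% of normal plasma albumin, and a few mg/L is well under 1% of normal alpha-1-antitrypsin. We have evidence of working cells and delivery, without a therapeutic supply of either protein.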